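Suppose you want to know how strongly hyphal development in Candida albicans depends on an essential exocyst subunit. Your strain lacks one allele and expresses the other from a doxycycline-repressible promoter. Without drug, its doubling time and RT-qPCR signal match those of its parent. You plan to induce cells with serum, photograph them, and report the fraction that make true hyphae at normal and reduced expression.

**1. What would a comparison of this strain with and without doxycycline measure, and what could it miss?**

It measures the extra defect caused by repression and misses any defect already present. When the only copy of C. albicans ARF2 is under Tet-off control, untreated cells have normal growth and transcript levels, yet they are oversized and make true hyphae about a third as often as wild type. Repression lowers this further, so the result looks convincing while understating the gene's role. Whether other genes behave this way is not established, so you must measure your own baseline.

**2. How should you set up the experiment?**

First, build an add-back by integrating the exocyst gene, with its own promoter and terminator, into the conditional strain. Taking 1 kb of each flank works in this species.

Second, find a dose that lowers the transcript while largely sparing growth. For ARF2, 0.005 μg/ml doxycycline does this, but verify both points in your strain.

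Third, induce the wild-type parent, conditional strain and add-back side by side, each with and without drug, and score true hyphae in all six conditions.

Fourth, compare untreated growth at 42°C, on Congo red and on calcofluor white. These stresses can expose defects that ordinary plates hide, but passing them does not replace the hyphal counts.

**3. How do you decide what to report?**

Begin with the drug-free cultures. If the conditional strain closely matches the parent, it is a fair control for hypha formation. That verdict covers only this trait, because one phenotype can be normal while another is impaired.

If it differs and the add-back does not rescue, check the strain and constructs before attributing the difference to the subunit.

If it differs and the add-back rescues, count the baseline defect as part of the subunit's role, and report both the untreated and repressed fractions against wild type.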